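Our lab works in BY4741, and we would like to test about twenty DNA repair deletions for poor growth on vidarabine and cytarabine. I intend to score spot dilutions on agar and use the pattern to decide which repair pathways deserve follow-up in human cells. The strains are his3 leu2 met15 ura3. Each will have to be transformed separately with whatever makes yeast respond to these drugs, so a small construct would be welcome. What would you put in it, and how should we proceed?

Start with human adenosine kinase (ADK) and human deoxycytidine kinase (DCK). That pair sensitises W303 to both drugs on thiamine-free defined medium, where native uptake is adequate and activation is what is missing. Modelling your construct on thymidine-labelling strains would commit you to hENT1 before you had any reason to want it. Since your background differs, let a three-strain pilot settle the design and doses together.

1. Assemble one construct with ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator. Include a LEU2 marker. BY4741 lacks the entire LEU2 coding region, so target that locus with homology outside the deletion.

2. Integrate it into BY4741, verify the junctions by PCR, and make a Pol δ proofreading mutant of this parent. Keep untransformed BY4741 as the third strain.

3. Prepare defined agar from thiamine-free nitrogen base, adding histidine, leucine, methionine and uracil. Your strains need no adenine. Thiamine may compete with vidarabine for entry, although leaving it out is not known to be essential.

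4. Pour plates containing 10, 25, 50, 100, 200 and 400 μM of each drug, plus a solvent control, keeping DMSO constant. You need the range because the 10 μM benchmark comes from W303 that also carries hENT1 and thymidine kinase.

5. Match the cultures for density, spot threefold dilutions, and record growth at 30 °C for five days.

6. Prepare blots for both kinases, and use them on every strain you eventually compare. A transformant with unusually high expression can look repair-deficient.

7. Decide for each drug. If no concentration separates the proofreading mutant from its parent, confirm that both kinases are made, then try adding hENT1 and rerun the pilot. If a concentration inhibits the mutant and spares the parent, put the two-kinase construct into all twenty deletions and screen at that concentration and a higher one.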